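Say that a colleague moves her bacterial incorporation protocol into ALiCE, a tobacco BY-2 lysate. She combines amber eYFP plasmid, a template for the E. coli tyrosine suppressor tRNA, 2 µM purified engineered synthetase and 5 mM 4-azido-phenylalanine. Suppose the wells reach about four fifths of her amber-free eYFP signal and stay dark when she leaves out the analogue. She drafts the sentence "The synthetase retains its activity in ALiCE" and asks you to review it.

Her readings support analogue-dependent suppression, but the sentence claims more. BY-2 lysate reads through the amber codon when given this tRNA and 5 mM azido-phenylalanine, even with no synthetase added. Leaving out the analogue removes that background along with anything her enzyme contributes, so she could see the same bright and dark wells with a dead preparation.

She should repeat the plate with one more condition, in which storage buffer replaces the enzyme and everything else stays. After subtracting a template-free blank, she should take the complete signal (C), subtract the signal without enzyme (H), and divide by the amber-free signal (R). The result, (C − H)/R, is the gain she can assign to the synthetase, provided it holds up in repeats.

If H sits at the blank, her original comparison was adequate. If H equals C, the enzyme is unproven, though not necessarily inactive, and she should titrate it from zero. Until that plate is read, she should replace her sentence with "Total suppression was about 80% of the amber-free reference."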